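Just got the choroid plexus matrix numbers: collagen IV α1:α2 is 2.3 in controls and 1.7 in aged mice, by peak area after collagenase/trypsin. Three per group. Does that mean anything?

Probably not on its own. Collagen IV α1 and α2 assemble in a fixed 2:1 trimer, and your values sit 15% either side of that. Peptides differ in recovery and ionization, so peak areas needn't give exactly 2, and a gap this size can easily arise with three mice per group.

Plot the six individual ratios first, then recalculate using the same three or more unique peptides per chain in every animal. Use NC1 peptides, since collagenase destroys the helix, and exclude any shared with α3 to α6, as choroid plexus also contains the α3α4α5 network. If the groups overlap or one mouse or peptide drives the gap, I'd report no clear difference.

If the shift holds across animals and peptides, I'd suspect altered recovery before altered composition, because crosslinking and glycation can make aged matrix harder to digest. Look for more missed cleavages or residual pellet in the aged samples, and avoid methionine-containing peptides. To pursue it, process about eight mice per group together, randomize the run order, and add heavy peptide standards.

For an aging question, total α1 plus α2 relative to laminin, nidogen or tissue input is likely to tell you more, as is the proportion of α3α4α5.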